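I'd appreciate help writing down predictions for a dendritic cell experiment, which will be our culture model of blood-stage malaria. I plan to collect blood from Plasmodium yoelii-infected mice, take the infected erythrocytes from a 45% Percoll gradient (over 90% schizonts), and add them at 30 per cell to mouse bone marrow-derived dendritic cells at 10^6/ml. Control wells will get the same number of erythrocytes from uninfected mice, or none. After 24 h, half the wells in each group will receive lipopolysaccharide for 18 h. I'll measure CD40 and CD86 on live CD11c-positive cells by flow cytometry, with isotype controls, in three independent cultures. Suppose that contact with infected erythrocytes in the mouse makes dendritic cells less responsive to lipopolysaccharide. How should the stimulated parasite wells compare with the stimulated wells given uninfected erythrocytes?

The stimulated parasite wells should show lower CD40 and CD86 than the stimulated wells given uninfected erythrocytes. Expect lower median fluorescence and a smaller fraction of marker-high cells among the live CD11c-positive population. The response may be blunted without being abolished, and your premise doesn't fix the size of the drop.

Your design supplies the contact that you are supposing causes the effect in the mouse. At 30 infected erythrocytes per dendritic cell, essentially every dendritic cell will meet them as they settle, and 24 h gives time for uptake and altered signalling before lipopolysaccharide arrives. A further 18 h is ample for control cells to upregulate both markers, so there should be a strong response against which to see the reduction.

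One difference from blood is that Percoll removes most of the uninfected erythrocytes, which might otherwise soften the effect. To change the prediction, though, those cells would have to actively counteract the infected ones, and your premise already says that inhibition occurs in the mouse, where they are plentiful. Healthy erythrocytes are largely ignored by dendritic cells, and removing them would, if anything, increase contact with parasites and push the result in the same direction. The purified preparation is suitable for this comparison.

For your written predictions, the unstimulated wells with no erythrocytes or uninfected erythrocytes should have low, similar marker levels. Lipopolysaccharide should raise both markers strongly and about equally in those two groups. The parasite wells should show a smaller rise over their own unstimulated baseline and finish below both stimulated controls. Compare the groups within each of your three cultures, since absolute fluorescence will vary between preparations, and look for the same ordering each time.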